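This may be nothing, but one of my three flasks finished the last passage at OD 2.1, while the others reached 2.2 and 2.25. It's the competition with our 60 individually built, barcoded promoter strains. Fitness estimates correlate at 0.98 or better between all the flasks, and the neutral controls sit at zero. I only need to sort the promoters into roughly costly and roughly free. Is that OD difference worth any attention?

No, that difference needs no attention. An OD of 2.1 is only about 6% below the average of the other two, which is ordinary variation between flasks and close to the error of diluting and reading a dense culture. It amounts to less than a tenth of a doubling.

Your fitness estimates come from relative barcode frequencies, and correlations of 0.98 with neutral controls at zero show that the flasks behaved alike. Keep all three and average them.

For the sorting, use the spread of the neutral controls to see what counts as free, and call a promoter costly when it falls clearly below that range in all three flasks. Any that land near the cutoff can simply be labeled borderline.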